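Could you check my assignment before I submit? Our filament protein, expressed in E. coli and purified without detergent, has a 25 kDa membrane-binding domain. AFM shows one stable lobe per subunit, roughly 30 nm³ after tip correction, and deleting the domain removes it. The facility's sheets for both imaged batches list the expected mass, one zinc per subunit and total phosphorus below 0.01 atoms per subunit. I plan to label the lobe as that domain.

A hurried review might call your lobes bacterial lipid and send you off to repurify good protein. That concern applies when a membrane-binding protein has an unknown lipid load. Host lipid can apparently outlast detergent lysis, high salt and two affinity columns, then form periodic clusters that disappear along with their binding domain. A deletion cannot resolve that, so each construct needs chemical testing.

Your batch sheets already supply the answer. Every phospholipid contains phosphorus, so you have fewer than one per hundred subunits, far too little to put a lobe on each. You also used no detergent.

Go ahead with the ordinary assignment. At 1.2 nm³ per kDa, a 25 kDa domain should occupy about 30 nm³, matching your stable lobes. Show the full-length and truncated filaments on the same height scale, report the spacing and volume distributions, and describe your tip correction. Put the elemental analysis in the methods and label the lobe as the membrane-binding domain.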